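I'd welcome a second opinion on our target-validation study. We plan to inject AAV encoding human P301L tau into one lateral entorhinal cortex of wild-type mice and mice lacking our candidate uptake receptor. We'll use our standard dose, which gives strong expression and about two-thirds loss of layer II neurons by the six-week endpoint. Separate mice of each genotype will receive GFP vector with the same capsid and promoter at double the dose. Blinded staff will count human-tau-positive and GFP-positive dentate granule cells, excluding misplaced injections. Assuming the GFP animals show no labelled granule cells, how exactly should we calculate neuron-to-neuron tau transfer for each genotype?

The natural calculation is tau-positive granule cells divided by tau-expressing entorhinal neurons, so let me try your numbers in it. Suppose 3,000 layer II neurons are transduced and 300 granule cells become positive. That is 0.1 per original donor, but with only about 1,000 donors left it reads as 0.3. If the knockout merely reduced death from two-thirds to one-third, the same 300 recipients would give 0.15, an apparent halving of transfer with no change in recipients.

Could you use the starting donor number instead? That repairs the denominator, but the numerator has a deeper problem. Two neurons have died for every survivor, each loaded with tau, and their terminals have degenerated among the granule cell dendrites. That release could easily rival or exceed what living neurons secrete. A positive granule cell could therefore reflect uptake from disintegrating axons, and an endpoint count can't tell you which route it took.

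The blank GFP animals argue well against vector leakage or vector crossing synapses in intact tissue, especially at double the dose. But unless GFP kills the same neurons, they don't reproduce the degeneration, so they can't exclude material released by dying cells. Blinding and excluding misplaced injections don't address that either.

I therefore don't think any formula will give you interpretable transfer from living neurons at this dose. The risk of a misleading genotype comparison is substantial, although the receptor might still be involved. I would first titrate down to a dose that leaves layer II neurons and their terminals intact at six weeks in both genotypes, with comparable tau expression. Then, for each mouse, divide the stereological count of human-tau-positive granule cell bodies by that of tau-expressing layer II neurons, and compare those ratios between genotypes. Your present design can support only a comparison of granule cell tau accumulation during entorhinal degeneration.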